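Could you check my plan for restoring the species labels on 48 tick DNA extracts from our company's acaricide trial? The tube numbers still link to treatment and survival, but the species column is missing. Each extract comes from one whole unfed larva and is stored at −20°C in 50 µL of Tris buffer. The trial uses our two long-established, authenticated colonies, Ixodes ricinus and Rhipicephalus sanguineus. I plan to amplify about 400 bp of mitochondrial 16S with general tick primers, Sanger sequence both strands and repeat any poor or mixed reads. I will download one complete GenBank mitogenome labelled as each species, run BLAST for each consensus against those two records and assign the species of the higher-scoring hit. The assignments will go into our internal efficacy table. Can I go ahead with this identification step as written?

My first thought is that a two-record search will name a winner even when the true species is absent. That would worry me with field ticks, but these larvae come from two authenticated colonies, so I have no credible third candidate.

Could the DNA belong to something else? Unfed larvae contain no blood meal of their own, and tick mitochondrial primers are unlikely to give a clean bacterial read. One larva per tube excludes pooled species, and poor or mixed traces are already being repeated. The small amount of tissue doesn't trouble me much, because mitochondrial DNA is abundant and keeps well frozen in Tris.

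Next I wonder how well the downloaded records represent your colonies. Ticks called R. sanguineus include several lineages, so that record might match your colony less closely than the Ixodes record matches its own. However, Ixodes and Rhipicephalus lie on opposite sides of the deepest split among hard ticks. Their 16S differences far exceed those among lineages, so the ranking should hold across 400 bp. The same margin covers a recent nuclear copy of the gene, and these genera do not hybridise.

GenBank labels can also be wrong, and your colony authentication says nothing about them. Yet the realistic mistake is confusion with a close relative, which would still attract the right reads. A record from the wrong genus altogether should produce conspicuously poor matches or near ties, while a clean, silent reversal would require both records to be mislabelled as each other. I don't find that plausible.

So yes, I would go ahead as written. I expect the readable extracts to fall into two clearly separated groups, each strongly favouring one reference, and I am highly confident that those assignments will be right for your efficacy table.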